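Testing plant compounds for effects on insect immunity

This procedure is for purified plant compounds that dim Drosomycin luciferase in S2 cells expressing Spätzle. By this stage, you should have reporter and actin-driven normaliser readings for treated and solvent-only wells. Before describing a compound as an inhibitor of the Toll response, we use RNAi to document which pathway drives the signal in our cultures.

1. Define the pathway with MyD88 dsRNA, which should block induction, and Imd or Kenny dsRNA, which should spare it. Relish is the tempting negative control, but this response can require it alongside Dorsal without upstream Imd signalling.
2. Check your own cells, since laboratories disagree on this requirement. In solvent-only wells, silence those three upstream genes, Relish, Dorsal, Dif, PGRP-LC and Tab2 separately. Expect major losses only with MyD88, Dorsal and Relish.
3. Deliver dsRNA and plasmids together, and read about 48 hours later. Calculate 100 × R(knockdown) / R(induced GFP dsRNA), where R is reporter over normaliser. Include uninduced GFP wells to show what complete inhibition looks like.
4. Test the upstream Imd dsRNAs on an Attacin A reporter given heat-killed E. coli for four hours, because sparing Drosomycin means little unless they work. If they suppress both reporters, investigate unintended Imd stimulation.
5. Word the conclusion carefully. Even when the signal comes through Toll, a compound could dim it by acting on Relish, so test each compound on Attacin A before calling it selective.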